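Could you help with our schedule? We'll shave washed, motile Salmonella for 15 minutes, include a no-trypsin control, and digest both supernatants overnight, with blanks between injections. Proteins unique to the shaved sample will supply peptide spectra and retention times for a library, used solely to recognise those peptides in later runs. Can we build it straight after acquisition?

Carryover is the usual worry, and your blanks will reveal it.

Selecting whatever is unique to treated live cells can be risky, since treatment may change what is released or collected. Soluble exported FlgM, for example, can appear only with trypsin, for reasons still unknown, and so be mislabelled as a surface protein.

That may well happen in your tubes, but it only causes an error if someone infers location. Your library records identity. A FlgM peptide has the same fragments and retention time however it reached the supernatant. Apply your normal identification thresholds, keep any confidently identified FlgM peptides, and build the library as soon as the runs finish, with no time set aside for localisation work.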